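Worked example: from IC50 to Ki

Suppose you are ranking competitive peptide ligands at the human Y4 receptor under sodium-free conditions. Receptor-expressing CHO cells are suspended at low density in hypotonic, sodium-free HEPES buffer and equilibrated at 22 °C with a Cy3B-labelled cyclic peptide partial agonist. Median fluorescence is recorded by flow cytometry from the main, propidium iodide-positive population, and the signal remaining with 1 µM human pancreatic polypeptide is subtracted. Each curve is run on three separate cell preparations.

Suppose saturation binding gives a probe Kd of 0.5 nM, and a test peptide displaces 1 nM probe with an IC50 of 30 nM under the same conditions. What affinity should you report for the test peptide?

Report a Ki of 10 nM, or a pKi of 8.0, in sodium-free buffer at 22 °C.

The IC50 overstates the dissociation constant because the test peptide must compete with the probe. For competition at equilibrium, the Cheng–Prusoff equation corrects for this:

Ki = IC50/(1 + [probe]/Kd) = 30 nM/(1 + 1/0.5) = 10 nM.

The low cell density helps keep free ligand concentrations close to those added, and subtracting the signal left with excess pancreatic polypeptide isolates specific binding.

You might hesitate over the propidium iodide-positive gate, since such cells are usually discarded as dead. Here, however, hypotonic buffer is expected to make the cells leaky, which explains why the main population takes up the stain. Ligand binding requires a folded receptor in a membrane, and it works without a living cell, just as it does in membrane preparations. Permeabilisation can influence agonist affinity by letting sodium and guanine nucleotides escape, so it would matter if you borrowed a Kd from intact cells in physiological buffer. Your Kd and IC50 come from the same conditions, so the correction holds.

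Calculate a pKi for each of the three cell preparations and report the mean with its error, stating the buffer used. The peptide enters your sodium-free ranking at 10 nM, with a twentyfold lower affinity than the probe.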